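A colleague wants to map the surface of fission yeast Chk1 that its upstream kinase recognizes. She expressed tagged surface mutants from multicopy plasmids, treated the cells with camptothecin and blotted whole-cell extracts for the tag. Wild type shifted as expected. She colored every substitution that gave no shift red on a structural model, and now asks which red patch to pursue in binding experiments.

Shifted bands appear only when enough molecules are phosphorylated, and multicopy expression lowers that fraction. Her red patches may therefore include phosphorylated mutants, despite the wild-type shift. Before choosing one, she should immunoprecipitate each red mutant from about 10 mg of treated and untreated extract, then blot for phospho-S345 and the tag. Any reproducibly induced phospho-signal removes the red. A residue stays red only when that signal is absent, recovery matches wild type, wild type responds, and S345A and vector controls are blank. Poorly recovered mutants should be marked unresolved.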